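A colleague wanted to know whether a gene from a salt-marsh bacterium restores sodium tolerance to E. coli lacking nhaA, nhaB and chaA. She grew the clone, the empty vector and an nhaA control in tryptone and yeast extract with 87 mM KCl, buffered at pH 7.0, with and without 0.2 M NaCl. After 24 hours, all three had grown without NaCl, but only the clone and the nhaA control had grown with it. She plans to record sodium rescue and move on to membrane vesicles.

Her reading is sound, and she should keep her medium.

Added KCl causes trouble when this host is used to screen for K⁺/H⁺ antiport by growth at alkaline pH. Potassium helps the host itself tolerate alkali, so with 87 mM KCl even the empty vector grows at pH 8.0. Raising the pH to 8.5 to suppress it can stop real positives too. That screen is therefore best run without added KCl, buffered at pH 8.0 and read at 24 hours.

Her cultures, however, were held at pH 7.0, where there is no alkaline stress for potassium to relieve. The selection comes from NaCl, and the KCl is simply part of the usual medium for this sodium-sensitive strain. Her controls show that the selection worked: every strain was viable, sodium stopped the empty vector, and nhaA restored growth.

She can record that the clone restores sodium tolerance and proceed as planned. To confirm Na⁺/H⁺ exchange, she should measure sodium-dependent dequenching of acridine orange in everted vesicles, alongside vesicles from the empty-vector strain.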